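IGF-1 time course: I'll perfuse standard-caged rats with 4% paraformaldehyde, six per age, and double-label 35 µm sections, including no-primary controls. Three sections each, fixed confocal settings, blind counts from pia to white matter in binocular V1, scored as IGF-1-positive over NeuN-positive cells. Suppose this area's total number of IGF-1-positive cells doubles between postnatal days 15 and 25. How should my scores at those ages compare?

My day 25 score should be about twice my day 15 score. The ratio tracks the total number of IGF-1-positive cells provided the number of NeuN-positive cells stays steady. Could that denominator shift with age? Cortical neurogenesis, migration and most developmental neuron death are over by day 15, and NeuN is already well expressed, so any change should be small beside a doubling. Cortical growth spreads cells further apart, but it lowers both counts per field alike and cancels in the ratio. Counting from pia to white matter samples all layers at both ages. I expect a roughly twofold rise in the group mean, with ordinary scatter among the six rats.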